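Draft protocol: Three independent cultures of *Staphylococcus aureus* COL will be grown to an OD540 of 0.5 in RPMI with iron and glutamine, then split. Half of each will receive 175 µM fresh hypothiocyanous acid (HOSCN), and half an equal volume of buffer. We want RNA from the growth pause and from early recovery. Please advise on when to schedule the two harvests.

Comments: Dilution won't masquerade as inhibition, because the controls receive the same volume.

The timetable, however, assumes that a given concentration will produce a pause in this particular medium. Potency depends on what surrounds the cells and how they have grown, and even a lean recipe can give a weak response. Here you would probably label two samples "paused" and "recovering" when both came from uninterrupted growth.

Although rich broth might be expected to quench HOSCN, COL is more sensitive in LB. Expect a delay there of about one hour at 135 µM and two at 250 µM, whereas even 250 µM does little to growth in supplemented RPMI. The reason is unknown. Revise as follows:

1. Switch to LB, keeping the same density.
2. Test 0, 95, 135, 175 and 250 µM, reading OD for four hours.
3. Take the first harvest 30 minutes after a clearly stalling dose, probably 175 µM, confirming that viable counts haven't fallen.
4. Schedule the second for when your LB curves show growth resuming.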